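## Samples need not warm with their region

In long ship-of-opportunity records, it is unsafe to assume that the sampled locations warmed like their province, even after adjusting for latitude and month. In open-ocean North Atlantic plankton sampling, the gap between sampled and province-wide trends can match or exceed the whole warming signal, about 0.01–0.02°C per year. Temperatures at sampled locations can stay flat or fall while the province warms, so biological trends get interpreted against warming the samples never showed. Similar latitude gradients and broad seasonal cycles do not guarantee similar year trends.

## Compare the two slopes

Build two datasets per province from the same monthly 1° gridded temperature product: the cell-months matching your samples, and the full grid. Skip provinces that are largely ice-covered or extend far beyond the survey. Fit both with:

temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error

Compare b and its 95% interval between the fits. Judge by the slopes, because a constant temperature offset does not change a trend. This comparison detects a mismatch whatever its cause, but does not explain it or correct the biological trends.

## Why slopes can differ

Spatial and seasonal temperature differences far exceed decades of warming, so changes in sampling can create or hide a trend. Regression adjusts only for the terms included. One possible explanation for the mismatch is that routes drift toward colder water, for example in longitude. Another is uneven coverage of warm and cool decades.

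## Where this applies

The mismatch occurs in the North Atlantic Drift and sub-Arctic provinces, for Continuous Plankton Recorder locations matched to HadISST over 1960–2017. On the Northwest and Northeast Atlantic shelves, sampled locations warm at about the provincial rate. Other surveys, regions, periods and temperature products are untested, so assume neither agreement nor mismatch there.

## What to do

Where slopes agree, use the regional warming rate. Where they differ, the biological trends are not necessarily biased, but the cautious first step is to report them as trends in the samples, without extending them to the province. By default, fit the same temperature model to your samples and the full grid before interpreting any biological trend against regional warming.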